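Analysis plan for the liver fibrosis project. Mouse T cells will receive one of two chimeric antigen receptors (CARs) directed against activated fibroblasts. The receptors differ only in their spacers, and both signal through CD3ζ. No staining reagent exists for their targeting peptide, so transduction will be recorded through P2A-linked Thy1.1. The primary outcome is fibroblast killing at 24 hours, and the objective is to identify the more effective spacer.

Normalization to Thy1.1 will be conditional on a western blot for cytoplasmic CD3ζ, because either construct could produce abundant marker with almost no receptor. Day-five lysates will be run reduced beside untransduced cells. The additional band above native CD3ζ (about 16 kDa) will be quantified as CAR signal ÷ loading control ÷ Thy1.1-positive fraction, a rough index of total protein with no validated cutoff. If values are comparable, cultures will be matched on Thy1.1. Otherwise, killing will be reported as confounded by expression, and the deficient construct will be sequenced and retested without its marker.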